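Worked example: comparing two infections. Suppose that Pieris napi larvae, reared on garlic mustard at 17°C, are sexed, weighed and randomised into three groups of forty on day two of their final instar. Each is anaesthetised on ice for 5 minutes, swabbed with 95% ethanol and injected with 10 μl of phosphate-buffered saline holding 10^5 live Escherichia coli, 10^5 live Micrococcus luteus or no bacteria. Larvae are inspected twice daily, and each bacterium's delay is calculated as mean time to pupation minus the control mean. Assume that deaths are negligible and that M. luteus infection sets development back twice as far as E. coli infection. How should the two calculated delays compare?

Each larva's time to pupation contains the development it had left on day two, any setback from handling, and any setback from the bacteria. Randomisation balances the first on average, so what matters is whether the other two separate cleanly in your subtraction.

Chilling, ethanol, the needle wound and 10 μl of saline could well delay pupation, since that is an appreciable volume for a caterpillar and wounds take resources to repair. If that delay remained in both estimates, it would pull their ratio towards one. However, your controls receive all the same handling, so it is removed with the control mean. To distort the ratio, injury would have to interact substantially and differently with the two infections, and nothing here suggests that. Some inoculum may leak from the wound, but the volume and technique are the same for both bacteria, and their subsequent clearance or persistence is already part of the effects you have assumed.

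The next place to lose information is between pupation and its recording. Twice-daily inspection records each event about six hours late on average if checks are evenly spaced. That lag is approximately shared by all groups and also subtracts out. Rounding would matter for delays of only a few hours, but with forty larvae per group and pupation spread over several inspections, it should mainly add a little noise. With negligible deaths, the slowest larvae are not being selectively dropped from either mean.

The calculated M. luteus delay should therefore be about twice the E. coli delay. If handling adds h and E. coli adds d to a baseline time T, the control, E. coli and M. luteus means are T + h, T + h + d and T + h + 2d. Subtraction leaves d and 2d, within sampling error.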